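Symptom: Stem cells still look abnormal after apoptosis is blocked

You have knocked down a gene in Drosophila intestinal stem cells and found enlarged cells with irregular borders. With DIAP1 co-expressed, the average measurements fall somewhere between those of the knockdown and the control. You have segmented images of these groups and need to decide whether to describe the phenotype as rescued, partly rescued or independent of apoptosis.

Possible cause: DIAP1 can increase stem cell area by itself. Borders also tend to grow more irregular as cells get larger, regardless of genotype. Extra large cells can thus imitate a persistent defect, while fewer large cells can imitate recovery. Overall averages cannot separate these possibilities.

Remedy:

1. Add flies expressing only DIAP1, and image them with the other three genotypes at the same age. This is the essential addition. Make sure the inhibitor works, for instance by checking that it limits stem cell loss.
2. Export area, aspect ratio (major axis divided by minor axis) and form factor (4π × area/perimeter²) for each cell. Read the last two together, because a smooth but elongated cell also has a low form factor.
3. Overlay the area distributions. Call enlargement independent of apoptosis only if knockdown plus DIAP1 goes beyond DIAP1 alone. If both are equally enlarged, leave the question open.
4. Graph form factor against area for each genotype and obtain Spearman coefficients.
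5. Where shape follows size, keep a band of areas common to all groups. Check that sizes are alike inside it, and state how many cells remain, since controls may contribute few. Skip this restriction if distributions already coincide or shape does not follow size.
6. Run Mann–Whitney tests on per-gut medians. Test knockdown plus DIAP1 against DIAP1 alone to see whether the defect remains, and against knockdown alone to see whether it improves. Avoid merely subtracting the DIAP1-only mean, because knockdown can strengthen the link between size and shape.
7. Shift the band's edges and retest. Show the all-cell results too, as growth may belong to the real phenotype.

Interpretation: If matched knockdown cells stay just as irregular with DIAP1, and are worse than DIAP1-only cells, apoptosis is probably not the chief cause. Another form of death could be.

Limits: These effects rest on little evidence, and the reason for the enlargement is unknown. Steps 3 and 4 show whether they occur in your material.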